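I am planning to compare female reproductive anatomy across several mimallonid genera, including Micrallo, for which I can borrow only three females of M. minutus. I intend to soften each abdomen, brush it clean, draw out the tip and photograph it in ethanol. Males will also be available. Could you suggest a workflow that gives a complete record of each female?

Move your first photograph ahead of the brushing and extension. Female M. minutus have a pouch on either side of the papillae anales, and one that is packed with loose setae loses most of them when the last segment is extended. Your planned pictures could show a full pouch as nearly empty.

1. Inspect and photograph both sides with the tip retracted.
2. If setae are lodged there, repeat the same views after handling in fluid alone, and again after slow extension. Count what is shed at each stage.
3. Collect left and right contents in separate labeled vials, keeping male dishes and tools apart.
4. Compare the length, thickness and shape of these setae with those of both sexes, and search the pouch for sockets.
5. Describe structure apart from contents, since the pouches are symmetrical even when unequally filled.

These genitalia are unusual for the family, so your other genera may need nothing special. Give each unfamiliar female an early photograph, and return to your routine if slow extension reveals no pouches or lodged material.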